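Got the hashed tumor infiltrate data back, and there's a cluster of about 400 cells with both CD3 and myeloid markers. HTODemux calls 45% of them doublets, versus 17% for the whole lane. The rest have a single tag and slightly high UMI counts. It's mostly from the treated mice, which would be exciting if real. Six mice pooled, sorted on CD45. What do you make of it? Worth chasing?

My bet is mostly doublets, given the enrichment and higher UMIs. Hashing misses same-mouse pairs, but random pairing among six equal samples would flag about 83%, so your 45% suggests something else too. That's probably T cells stuck to or engulfed by myeloid cells before pooling, or possibly ambient RNA.

Give it an afternoon. Run scDblFinder and inspect the single-tag cells. Two complete lineage programs suggest pairs, while traces of CD3 that disappear with SoupX suggest ambient RNA. Then compare frequencies per mouse, since more infiltration after treatment could alone produce more pairs.

If the enrichment survives, stain fresh tumor for CD3 and CD11b, with and without EDTA, and use imaging flow or microscopy. Real conjugates could be interesting, but I wouldn't claim a new cell type.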